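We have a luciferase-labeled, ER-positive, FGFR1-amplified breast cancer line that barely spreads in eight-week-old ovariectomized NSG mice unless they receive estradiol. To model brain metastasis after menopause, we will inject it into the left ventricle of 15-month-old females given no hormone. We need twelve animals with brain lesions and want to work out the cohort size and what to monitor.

A metastasis arises when a circulating cell lodges in tissue that supports it. Measured estrogen dependence therefore describes a line and a host together, and your young-mouse rates cannot be carried over. Aged hosts can support such lines without estradiol, even after ovariectomy.

Ventricular injection seeds the whole body, and that support extends beyond the brain. It follows that most or all of your mice may develop extracranial disease. Since brain lesions take months, systemic burden may force euthanasia first. Measure head and body separately, and set humane endpoints for both.

A usable mouse must survive, with probability s, and then have brain lesions, with probability p. The expected yield is k = N × s × p, so N = k/(s × p). Provisional values of s = 0.65 and p = 0.8 give 24 mice after rounding up, and you need more for assurance.

That survival figure allows for age-related deaths, and early systemic endpoints would lower it. The rates rest mainly on one line, so pilot both in aged mice, confirming brain lesions histologically and other sites ex vivo.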